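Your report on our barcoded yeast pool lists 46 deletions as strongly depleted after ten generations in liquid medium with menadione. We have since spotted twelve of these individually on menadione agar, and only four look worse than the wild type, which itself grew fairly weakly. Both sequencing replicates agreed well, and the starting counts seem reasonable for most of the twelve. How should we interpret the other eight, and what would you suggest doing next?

I would treat the eight as unconfirmed rather than false, because the spot test probably missed a real but moderate defect. A strain growing 20% slower falls fourfold over ten generations of competition, yet can look normal as a spot. Your weak wild type also suggests that the agar dose was too harsh to separate strains well. The four that confirmed are good hits already.

The next possibility is that the phenotype depends on the conditions, since aeration, growth phase and effective menadione dose all differ between liquid and agar. Some strains may also simply be slow growers, which would appear as hits if depletion was calculated against the starting sample rather than an untreated pool grown for the same number of generations. Finally, the strain you spotted may differ from the pooled one through a mix-up or secondary mutation. Agreement between replicates argues against random noise but excludes none of these.

Check the existing data first, comparing menadione with the untreated endpoint if there is one. Set aside strains with low starting counts, below roughly 50 to 100 reads, and see whether both barcodes agree where a strain has two.

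The most decisive experiment is to compete each of the eight against a fluorescent or differently marked wild type. Mix them equally, grow for ten generations in the original medium with and without menadione, and measure the ratios at the start and end in triplicate, including a confirmed hit and a neutral strain. Loss only with menadione validates the hit, while equal loss in both indicates a general growth defect. Plate reader curves are an easier, though less sensitive, alternative.

Alongside that, repeat the spots with fivefold dilutions at a quarter, half and three quarters of your agar dose, using fresh menadione and keeping plates dark. For anything still negative, verify the deletion and barcode, and remake the strain if the gene matters to you. I would keep the 34 untested candidates on your list meanwhile.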